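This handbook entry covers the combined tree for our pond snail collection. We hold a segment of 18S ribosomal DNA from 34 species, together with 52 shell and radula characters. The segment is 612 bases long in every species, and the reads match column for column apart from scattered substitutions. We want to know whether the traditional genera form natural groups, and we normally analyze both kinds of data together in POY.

1. Confirm the lengths in the final files. When ribosomal fragments vary in length, POY can place gaps to suit the morphological tree and so hide molecular conflict. Such data need their structurally secure positions fixed first. Our segment has one length and no sign of insertions or deletions, so there are no competing gap placements.

2. Load the segment as usual, without folding it or dividing it into stems and loops. Position already establishes homology, and structural work would return the same columns.

3. Add the shell and radula matrix at a weight of one, use equal sequence costs, and search everything together. Each change then counts as one step, whatever its source.

4. Look over the implied alignment. It should contain no gaps, so any that appear are a reason to check the input and cost settings.

5. Run each partition alone as well. Genes and shells can disagree even when the alignment is certain.

6. Report the combined tree with Bremer support, which shows how many extra steps it takes to lose each recovered genus.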